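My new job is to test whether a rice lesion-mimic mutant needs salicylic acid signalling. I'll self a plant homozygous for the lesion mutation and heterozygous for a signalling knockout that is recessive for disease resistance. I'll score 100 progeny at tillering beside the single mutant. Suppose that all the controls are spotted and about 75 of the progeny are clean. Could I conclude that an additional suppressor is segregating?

That inference would use dominance measured for one trait to predict another. If a response only starts above a certain signal strength, losing one gene copy might abolish it while leaving other responses intact.

Here, resistance might tolerate one knockout copy while spotting does not. The heterozygous half of the family would then join the homozygous quarter, giving 75 clean plants with no additional gene. I could spend seasons mapping something that doesn't exist.

Arabidopsis has a precedent. Normally recessive sid2 prevents atips1 lesions when heterozygous, so selfing gives three clean plants to one lesioned, although the threshold explanation is unproven. For rice this is only a suspicion, and the counts alone wouldn't settle it.

I need to establish the heterozygote's phenotype before interpreting the ratio. I'll genotype both classes at the knockout locus. With dominant suppression, about 50 clean plants should be heterozygous and 25 homozygous, while spotted plants should have two functional copies. I'll consider another suppressor only if the genotypes fail to account for the clean plants.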